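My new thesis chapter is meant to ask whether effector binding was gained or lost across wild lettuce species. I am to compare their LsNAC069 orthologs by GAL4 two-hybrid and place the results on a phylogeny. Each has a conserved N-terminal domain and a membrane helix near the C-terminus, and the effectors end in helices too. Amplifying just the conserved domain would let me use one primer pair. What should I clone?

I need the tails. Cultivated lettuce LsNAC069 binds these kinds of effectors with anchors intact and without its conserved domain, but loses them once the last 30 or so residues go too, including partners confirmed in plants. The wild orthologs may well match it, so my shortcut risks turning cloning artifacts into evolutionary losses. I'll make each prey full length, with an N-terminal activation domain and native stop, beside a deletion ending just before the helix. After testing against anchored effectors, with specificity controls and expression blots, I'll base the tree's binding scores on the intact proteins.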